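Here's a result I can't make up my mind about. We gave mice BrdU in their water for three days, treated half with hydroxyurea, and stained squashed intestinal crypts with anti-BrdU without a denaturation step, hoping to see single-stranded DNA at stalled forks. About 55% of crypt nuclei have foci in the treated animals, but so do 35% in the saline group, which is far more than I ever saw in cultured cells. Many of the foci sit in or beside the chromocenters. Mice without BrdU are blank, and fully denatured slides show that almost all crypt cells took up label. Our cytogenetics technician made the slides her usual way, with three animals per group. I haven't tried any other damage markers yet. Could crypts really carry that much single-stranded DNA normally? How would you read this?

My best bet is that the slide preparation is partly denaturing the DNA. Cytogenetic squashes usually involve 45 to 60% acetic acid, sometimes with heat or HCl, and these can expose BrdU in previously double-stranded DNA. Mouse chromocenters would show it first, since their AT-rich satellite is densely labeled and melts readily. Your controls establish that the antibody sees BrdU, but not when the DNA opened.

Ask your technician exactly what she does, then split fresh tissue from saline and treated mice. Squash half her way, and fix the rest in 4% formaldehyde for about two hours in the cold for cryosections, with no acid or heat retrieval. Put some BrdU-labeled cultured cells through her method too. If they acquire chromocenter foci, you have your answer without waiting for mice. If the sections stain poorly, isolate crypts in cold EDTA, extract briefly with 0.5% Triton, and then fix.

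The next possibility is ordinary replication. Crypts have many S-phase cells, and chromocenters replicate in mid to late S, so some foci could be real. Give EdU about 30 minutes before hydroxyurea or saline, and costain for RPA, with phospho-RPA or gamma-H2AX for stress. Real fork signal should coincide with RPA in EdU-positive nuclei. Foci in labeled cells that have left the cycle at the villus base would point to artifact.

I wouldn't interpret 55% versus 35% yet. Once the background is down, score focus intensity per nucleus blind, treating each mouse as one replicate.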